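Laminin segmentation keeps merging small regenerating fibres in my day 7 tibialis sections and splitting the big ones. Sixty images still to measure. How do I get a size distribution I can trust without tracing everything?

Try Cellpose in place of thresholding or watershed, since it copes better with patchy laminin and mixed fibre sizes.

1. Correct its masks on five to ten varied crops, then retrain. If large fibres still split, increase the diameter setting.
2. Check against three or four separate hand-traced fields spanning your groups, comparing counts and histograms, because merges and splits cancel in the mean.
3. Run all sixty with fixed settings and correct leftovers blinded, using LabelsToROIs in Fiji. Exclude edge fibres and keep the size cutoff low.
4. Report minimum Feret diameter, which tolerates oblique cuts, with distributions per mouse.

If the staining defeats it, trace randomly placed fields within the injury, about 200 to 300 fibres per muscle.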